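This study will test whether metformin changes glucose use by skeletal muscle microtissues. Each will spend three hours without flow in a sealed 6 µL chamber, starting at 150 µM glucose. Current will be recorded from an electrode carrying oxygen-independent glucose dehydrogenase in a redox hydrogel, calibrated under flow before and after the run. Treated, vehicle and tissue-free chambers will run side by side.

We will convert current directly with the calibration slope. That conversion can mislead when a glucose oxidase electrode sits in a small static volume, because the hydrogen peroxide it produces accumulates and adds signal. Such experiments need an enzyme-free electrode to gauge the interference, and sometimes a model with a peroxide term. Our dehydrogenase does not pass electrons to oxygen and produces no peroxide, so that term would have nothing to describe. Sealing also removes the need for an evaporation correction.

Glucose will be calculated as C(t) = (I(t) − Ib)/S, where I is current, Ib is background and S is the slope. The two calibrations will show whether sensitivity changed, and we will interpolate S if it did.

For each chamber, the fall in concentration multiplied by 6 µL gives the glucose lost. We will subtract the mean loss in tissue-free chambers, which accounts for the sensor's own consumption, and divide by three hours. The metformin and vehicle groups will be compared on these directly calibrated rates.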